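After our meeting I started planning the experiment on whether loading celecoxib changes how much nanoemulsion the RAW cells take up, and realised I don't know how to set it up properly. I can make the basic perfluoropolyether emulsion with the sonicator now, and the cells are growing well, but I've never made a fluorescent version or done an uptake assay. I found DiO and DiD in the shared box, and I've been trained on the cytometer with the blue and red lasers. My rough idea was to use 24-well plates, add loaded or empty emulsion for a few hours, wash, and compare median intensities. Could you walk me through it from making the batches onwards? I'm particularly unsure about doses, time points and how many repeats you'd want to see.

Your plan is sound, and I'd start with DiD on the red laser, where macrophage autofluorescence is lower.

- Make loaded and empty batches side by side from one DiD premix, aiming for about 5 µM in the emulsion. Neither DiD nor celecoxib dissolves in perfluoropolyether, so add them through a hydrocarbon oil such as Miglyol. Try 0.2 mg/mL celecoxib.
- Check size, PDI and drug content, then compare fluorescence at equal oil concentration, neat and in twofold dilutions to 1:16. Some drugs dim a dye sharing their droplets even without spectral overlap, mimicking lower uptake. Celecoxib may not, but if the gap exceeds batch variation, calibrate each formulation separately or test DiO likewise (switching to a far-red dead-cell stain).
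- Seed 100,000 cells per well in 0.5 mL the day before.
- Pilot 1, 3, 10 and 30 µL emulsion per mL for 1, 3 and 6 hours. Choose two doses and one time below saturation, with viability above 90%.
- Include untreated cells, unlabelled emulsion, and empty emulsion plus free celecoxib, with matched DMSO at 0.1% or less. A 4 °C plate estimates surface binding.
- Wash three times with cold PBS, lift gently, add a green dead-cell stain, and collect 10,000 live singlets at fixed settings.

I'd want triplicate wells on three separate days, ideally with a fresh pair of batches each time. Subtract the untreated median, correct for batch brightness, and compare the paired daily means, so n is three. Run your brightest sample first to keep everything on scale.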